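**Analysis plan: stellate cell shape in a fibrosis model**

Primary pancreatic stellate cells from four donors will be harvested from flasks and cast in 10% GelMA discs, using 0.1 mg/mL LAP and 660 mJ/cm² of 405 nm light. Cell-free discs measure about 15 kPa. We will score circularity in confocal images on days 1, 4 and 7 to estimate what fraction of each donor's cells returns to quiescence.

Equating roundness with quiescence could count dying cells as resting, because illuminated LAP can be lethal even at this dose. We will therefore split each culture before harvest. Half will receive 5 mM N-acetylcysteine for two hours at 37 °C, followed by three PBS washes to preserve gelation, and half will receive only the washes. Live/dead staining will precede scoring, and circularity will be reported for living cells alongside viability. Pretreatment should give partial protection. If it raises survival and yields networks by day 7, untreated roundness will point to injury.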